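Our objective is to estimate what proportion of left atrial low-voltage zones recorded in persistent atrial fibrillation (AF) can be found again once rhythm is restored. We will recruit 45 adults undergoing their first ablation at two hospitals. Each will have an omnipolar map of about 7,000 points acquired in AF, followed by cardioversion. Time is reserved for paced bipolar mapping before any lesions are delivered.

The primary endpoint requires two reference maps, paced from the proximal coronary sinus at 600 ms and then 250 ms. Slow pacing alone would substantially underestimate reproducibility, since most zones it misses become low again at rates approaching AF. The fast map comes last because it may restart AF.

Equipment, settings and sampling density will be held constant. Acquisition requires 1:1 capture and will pause if pressure falls. Low voltage means below 0.5 mV, and paired points must lie within 3 mm along the surface.

Each AF zone will be counted as fixed (low at 600 ms), functional (low at 250 ms only) or unconfirmed (low at neither). We will report all three counts and calculate:

Reproduced fraction = (fixed + functional) / AF zones assessed at both rates.

Zones normal at 600 ms without fast data are indeterminate. Participants who tolerate only longer intervals form a separate group.

As this approach has had little validation, we will vary the required zone overlap and check whether AF voltages lie closer to fast-paced than to slow-paced values.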